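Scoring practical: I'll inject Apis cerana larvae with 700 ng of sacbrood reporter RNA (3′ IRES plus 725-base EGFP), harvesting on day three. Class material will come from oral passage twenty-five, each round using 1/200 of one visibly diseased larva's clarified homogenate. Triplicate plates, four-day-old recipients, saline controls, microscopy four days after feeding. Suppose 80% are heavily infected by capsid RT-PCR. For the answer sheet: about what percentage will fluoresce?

The tempting answer is 80%, but that requires the virus to keep its reporter. Capsid RT-PCR detects tagged and untagged genomes alike, whereas fluorescence needs an intact IRES and EGFP.

The cassette gives the virus no benefit and lies outside its polyprotein, so recombination can delete it without harming any viral protein. The shorter genomes are likely to replicate or package better. As a rough illustration, a deletion starting at one genome in ten thousand needs only a 1.5-fold advantage per passage to become the majority by passage twenty-five. Each passage includes several replication cycles, so a larger advantage is likely. Transferring 1/200 of a diseased larva should readily carry these variants forward, and choosing donors by symptoms does nothing to preserve fluorescence. The insert could survive a few passages, but twenty-five is unlikely.

The answer sheet should therefore predict close to 0% fluorescing above the saline controls, despite 80% being heavily infected. A few larvae might show faint patches from residual tagged virus. RT-PCR across the insertion site should reveal a shortened product and is worth running before class. For fluorescence to track infection, the practical needs early-passage material with a verified intact reporter.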